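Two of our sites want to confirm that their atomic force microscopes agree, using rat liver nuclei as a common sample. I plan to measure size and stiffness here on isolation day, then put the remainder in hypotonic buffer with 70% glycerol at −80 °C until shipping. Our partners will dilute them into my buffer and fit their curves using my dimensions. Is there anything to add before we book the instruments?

Have both sites measure thawed aliquots of one batch, at the same delay, indentation and frequency, and fit each nucleus using its own width and height. After this storage, nuclei can remain around a quarter narrower and a third shorter even in their original buffer. That can shift apparent stiffness, and your present plan would blame the instruments. The size of the effect is uncertain for rat liver, so check it on at least 20 fresh and 20 thawed nuclei before shipping.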